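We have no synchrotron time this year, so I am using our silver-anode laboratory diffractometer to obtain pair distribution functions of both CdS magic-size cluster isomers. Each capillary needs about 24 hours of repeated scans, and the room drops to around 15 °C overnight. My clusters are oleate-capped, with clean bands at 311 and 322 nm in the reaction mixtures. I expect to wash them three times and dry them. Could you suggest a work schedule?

What catches my eye is that your clean spectra come from unwashed oleate samples. Purification can convert some of those clusters into ordinary quantum dots, which exaggerate size and order on any diffractometer. Make your powders with phenylacetate, which tends to survive the workup. The evidence is qualitative and other groups' experience is uneven, so let the checks below decide.

1. Prepare fresh cadmium precursor using phenylacetic acid.

2. Begin from the oleate conditions: 4:1 cadmium to elemental sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen. Adjust for the new precursor's solubility and reactivity, stopping before dots nucleate.

3. Incubate until absorption levels off. As a guide, oleate gives the 311 nm isomer after about 20 hours at 4 °C, and the 322 nm isomer at 60 °C.

4. Rehearse washing on a small portion. Three volumes of isopropanol per volume of toluene precipitates oleate clusters, but alcohols can favor the 311 nm form, so try an aprotic antisolvent too. Take spectra beforehand, after every wash and once dry. Require a stationary peak about 10 nm wide with no new red tail, and stop washing once free ligand is gone.

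5. Vacuum-dry each sample quickly, just before its run. Your cool nights matter, because powder can switch from 322 to 311 nm at 15 °C, and back at 50 °C. Time the change on spare powder, then dry, store and scan at a temperature where that isomer lasts. Compare early and late scans before averaging.

6. Retake the absorption spectrum afterward. Sharp correlations persisting past 10–20 Å suggest dots. Both isomers show peaks near 2.46 and 4.15 Å, so compare them at 5–17 Å, where the feature near 8 Å is single for 311 nm and split for 322 nm.

Bands matching your oleate samples would suggest the same cores, without proving it.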